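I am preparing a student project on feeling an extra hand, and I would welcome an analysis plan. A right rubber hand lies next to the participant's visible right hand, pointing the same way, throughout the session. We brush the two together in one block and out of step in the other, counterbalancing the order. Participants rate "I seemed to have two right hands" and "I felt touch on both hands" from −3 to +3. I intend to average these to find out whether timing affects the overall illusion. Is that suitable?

The usual approach is to average the items and compare conditions, and its weakness is that an item which stays level can mask one which falls. That becomes a concern when the control is a wrong-sided rubber hand brushed in synchrony, since people may own it less yet still feel touch on both hands. Your rubber hand is a right hand throughout, and only timing changes. Asynchronous brushing is expected to reduce both experiences, so your average is suitable.

1. Before collecting data, specify the two-item mean as the primary outcome and predict a higher value with synchronous brushing.
2. Choose the sample size. Timing usually has a large effect, but use pilot ratings to judge it for your own score. For 80% power at a two-sided 5% level, n is approximately 8/dz² + 2, where dz is the mean paired difference divided by its standard deviation. Assuming a cautious 0.8 gives about 15 people.
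3. Keep the brushing duration, stroke rate and hand positions the same in both blocks, and collect ratings immediately after each.
4. Average the two answers within each block for every participant. Subtract the asynchronous average from the synchronous average.
5. Plot those differences to look for entry errors or extreme values. Calculate t by dividing their mean by its standard error, and use n − 1 degrees of freedom.
6. Report the mean difference, its 95% confidence interval and dz = t/√n. Show the condition means too, so that readers can see whether people actually endorsed the illusion.

If you want to describe the experience more fully, ask whether the real hand still felt owned and whether the touches were felt at once or in turn. For your stated question, a reliably higher average in the synchronous block supports the conclusion that timing affects the illusion.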